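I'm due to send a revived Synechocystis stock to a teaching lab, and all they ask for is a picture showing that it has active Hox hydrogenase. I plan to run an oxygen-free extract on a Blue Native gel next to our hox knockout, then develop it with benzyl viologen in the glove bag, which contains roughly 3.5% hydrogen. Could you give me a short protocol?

Run the knockout beside your stock at an equal protein load, because a band present in the stock and missing from the knockout is what demonstrates Hox activity.

Staining with benzyl viologen in a few percent hydrogen does miss a major Hox form near 210 kDa. You would need a pure hydrogen stain if you were listing complexes or arguing that one had been lost. The teaching lab only wants evidence of an active enzyme, and the forms that stain in your bag provide it.

Keep both extracts anoxic from cell breakage onward, and run the gel anoxically with 1 mM DTT and a marker lane. Cover it with oxygen-free buffer containing 1 mM benzyl viologen, and let it develop in the bag. If the stock is active, expect prominent bands near 165 and 140 kDa. Photograph both lanes in one frame before the gel meets air, which bleaches the reduced dye.

Use the glove bag as you intended, and once you see bands that the knockout lacks, send the picture with the culture.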